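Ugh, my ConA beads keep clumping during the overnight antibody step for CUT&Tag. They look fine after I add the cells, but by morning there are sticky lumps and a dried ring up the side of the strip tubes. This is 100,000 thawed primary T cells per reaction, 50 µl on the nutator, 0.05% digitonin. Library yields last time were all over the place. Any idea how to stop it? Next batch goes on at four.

Take them off the nutator. The dried ring suggests that your 50 µl is smearing up the wall and stranding beads, which would also explain the erratic yields. For four o'clock:

1. Stand the tubes upright and still at 4 °C overnight, tightly capped, after a gentle mix and a brief spin. Settled beads are fine. Alternatively, do the primary for 1 to 2 hours at room temperature and carry on.
2. Check viability, because dead thawed cells release sticky DNA, the next likeliest cause. Aim for over 80 to 90%, and remove dead cells if it's much lower. Keep DNase out of the assay.
3. Use the lowest digitonin concentration that makes about 95% of cells trypan positive. Try 0.01% on a spare aliquot, since 0.05% may be harsh on these cells.
4. Stay at about 10 µl of bead slurry per reaction, and never let the beads dry on the magnet.

Tomorrow, small grains that disperse with gentle pipetting are normal. Stringy lumps despite no ring mean lysis. In that case, switch to nuclei fixed in 0.1% formaldehyde for 2 minutes before bead binding, and try 50,000 per reaction.

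If you can spare the cells, run one tube the old way, with H3K27me3 in both conditions, to see whether the change helped.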